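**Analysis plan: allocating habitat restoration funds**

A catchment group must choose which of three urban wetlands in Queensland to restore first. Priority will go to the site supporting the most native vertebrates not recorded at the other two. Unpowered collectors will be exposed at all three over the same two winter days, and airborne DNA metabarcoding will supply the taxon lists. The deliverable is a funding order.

Each record arises when shed animal material lands on a collector, its DNA comes through extraction, and a primer pair amplifies it. A loss at any stage can hide a site's distinctive species or make a shared one look unique, altering the funding order.

The largest avoidable loss lies in pairing collector and kit. For two-day winter sampling in a Queensland urban wetland, paraffin gauze at its best, with Zymo Quick-DNA, supplies around half the taxa of larger, differently mounted dry cotton with DNeasy Blood & Tissue. Processing cotton with Zymo removes most of that benefit. A side-by-side pilot will check that the pattern carries over to these sites.

Each wetland will receive fifteen sterile 7.5 × 7.5 cm cotton gauzes on steel rings. Whole gauzes will undergo Blood & Tissue extraction, followed by separate Mamm02 (with human blocker) and V12S-U reactions, since a single pair omits about a third of their joint list.

Some wildlife will still escape detection, so missing taxa will be reported as undetected. We will merge records within sites, remove non-native taxa and rank the wetlands by the number detected only there.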